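Fluorescent breakdown products accumulate in the medium around cells loaded with a labelled form of the lipid sulfatide. An extract of the cells alone misses most of these products, making the cells seem slower at degrading the lipid than they are.

Similarly, flies lacking parkin accumulate a chemical tag on damaged mitochondria, yet isolated mitochondria show little excess. The tagged organelles probably leave with the unwanted centrifuge fractions. If so, both preparations throw away the portion richest in evidence.

**Worked case**

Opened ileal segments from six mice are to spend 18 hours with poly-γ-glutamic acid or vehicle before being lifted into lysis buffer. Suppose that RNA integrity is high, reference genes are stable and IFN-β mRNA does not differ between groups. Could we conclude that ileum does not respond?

The lifted segment is equivalent to the cell extract or the isolated mitochondria. Villi that detach during culture never reach the tube, and the wall passes the quality checks without them. We could conclude only that the remaining tissue shows no detectable change at 18 hours.

The whole measurable response can reside in those shed villi. Lysing everything together, which works for the flies, would dilute it with wall RNA. Instead, collect the medium and cold PBS rinses, pellet the villi (500 × g for five minutes at 4 °C is a starting point), and extract them separately. Calculate fold changes within each mouse between segments of the same Peyer's patch status, since patch-bearing segments can yield the most responsive villi.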